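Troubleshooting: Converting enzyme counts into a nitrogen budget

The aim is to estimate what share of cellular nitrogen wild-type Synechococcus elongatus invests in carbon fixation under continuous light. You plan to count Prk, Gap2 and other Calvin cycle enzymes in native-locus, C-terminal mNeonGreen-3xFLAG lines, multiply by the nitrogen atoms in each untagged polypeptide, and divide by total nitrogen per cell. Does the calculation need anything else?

Likely problem: The budget will probably come out low. Tagging roughly halves Prk and Gap2 in these conditions, along with certain other proteins. Nobody knows whether every enzyme responds this way, but summing counts will not cancel errors that point in one direction.

Fix: Confirm that every chromosome copy is tagged and the selection cassette is gone. Then rank the enzymes by their nitrogen contribution and check the largest first, since they control the total.

Grow replicates of each line alongside wild type. By mass spectrometry, compare peptides shared by the fusion and the native enzyme, per unit of total protein. Call the tagged-to-wild-type ratio r, and use one if it is close to one. Then calculate:

Nitrogen atoms invested = sum of (count / r) × nitrogen atoms per untagged polypeptide.

For unchecked enzymes, use r = 0.5 as a placeholder. Recalculate with all of those ratios at one, and again with all well below 0.5. Present that spread with the draft budget, and measure the dominant enzymes' ratios before quoting a final percentage.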